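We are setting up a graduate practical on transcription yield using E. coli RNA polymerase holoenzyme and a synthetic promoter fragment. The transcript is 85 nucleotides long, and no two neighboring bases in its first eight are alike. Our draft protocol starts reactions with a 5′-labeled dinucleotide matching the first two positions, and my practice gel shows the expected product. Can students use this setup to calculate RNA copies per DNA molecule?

Yes, keep your dinucleotide. The feature I would look for before approving it is a run of identical bases at the start. Human mitochondrial light-strand transcripts begin with three, and there a dimer slips or makes a dead-end product, whereas the 5′-phosphorylated trimer covering +1 to +3 works well. Your transcript has no adjacent repeats near its start, so the primer cannot shift by one position and pair again. Ordinary dinucleotide priming is appropriate.

1. Before the class, find a primer concentration that saturates yield and comfortably exceeds the product formed.
2. Have students add all four unlabeled NTPs and quench several early samples to locate the linear range.
3. Separate the samples on a denaturing gel with a size marker, retaining the unused primer.
4. Divide counts in the 85-nucleotide band by counts in the whole lane, and multiply by total primer concentration.
5. Divide that value by the DNA concentration.

Remind students that their answer covers only the transcripts that began with the labeled primer.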